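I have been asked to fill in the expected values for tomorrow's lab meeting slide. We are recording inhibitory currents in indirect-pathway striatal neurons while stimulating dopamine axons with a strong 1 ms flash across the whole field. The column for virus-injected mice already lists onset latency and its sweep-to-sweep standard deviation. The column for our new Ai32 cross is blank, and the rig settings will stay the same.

A rushed slide would raise both numbers, and the jitter entry would probably be wrong. Weaker expression should bring axons to threshold later, but with this much light I expect nearly the same delay on every sweep. Adding a constant to each latency leaves its standard deviation alone: SD(L + c) = SD(L). I will write "longer, offset to be measured" for latency and copy the low viral value for jitter. The supporting evidence is modest, so I will check each pilot cell's standard deviation from single sweeps.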